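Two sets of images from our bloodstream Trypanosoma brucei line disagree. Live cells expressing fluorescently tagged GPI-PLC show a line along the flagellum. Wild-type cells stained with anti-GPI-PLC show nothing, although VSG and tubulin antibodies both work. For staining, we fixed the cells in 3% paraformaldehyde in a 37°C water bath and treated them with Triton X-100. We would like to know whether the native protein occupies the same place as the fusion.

The 37°C water bath is the telling detail. Its importance follows from how each image forms.

A fusion protein fluoresces wherever it sits. The native protein becomes visible only when an antibody reaches it, and bloodstream cells are densely covered in VSG. The two methods can therefore disagree even when the locations are identical.

Formaldehyde joins neighbouring proteins. Warm VSG molecules are mobile and are thought to become tied together above shorter proteins, while cold ones are locked in place with openings between them. Extracting lipid with Triton cannot undo those links. VSG and permeabilized tubulin stain after either treatment, so their success says nothing about access to GPI-PLC.

Since access is decided as the links form, cooling has to precede fixation. The procedure follows:

1. Nothing should rewarm the sample, so set the centrifuge to 4°C and stand the buffer and 6% paraformaldehyde in ice.
2. Energy loss can release VSG, so use PBS, pH 7.5, supplemented with 10 mM glucose and 40 mM sucrose.
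3. Cooling should be prompt, so add five volumes of this buffer to the warm cells at once.
4. Serum should be removed, so pellet at 4°C and wash cold.
5. Cross-linking must happen at 0°C, so resuspend gently in ice-cold buffer, add one volume of fixative for a final 3%, and hold on ice for 10 minutes.
6. Rinse twice, ideally cold, and let the cells adhere to poly-lysine.
7. The coat is now fixed, so the one-hour block in 5% BSA with 0.1 M methylamine, and the staining, can proceed at room temperature.

Expect a patchy flagellar line next to the attachment zone, matching the fusion and absent from a null mutant. This account of the coat is inferred from qualitative imaging, so photograph warm-fixed and cold-fixed cells at the same settings to confirm that temperature explains your discrepancy.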